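A molecular modeller naturally assumes that the average training energy is a harmless baseline. In some models, though, it makes separated atoms as stable as the molecule. The fitted interactions adapt and test well, but can turn unfamiliar barriers into drops, probably for lack of a binding well.

Brain imagers similarly set the blood-flow signal in cerebrospinal fluid to zero. Some labelled water gets there anyway, and their regression books it to grey matter, exaggerating cortical flow. Both fits accommodate a false premise.

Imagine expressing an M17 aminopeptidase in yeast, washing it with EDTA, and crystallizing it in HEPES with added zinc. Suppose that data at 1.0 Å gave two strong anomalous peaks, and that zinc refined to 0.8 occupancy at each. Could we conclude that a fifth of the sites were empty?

That number rests on an element we chose, and fitted numbers absorb mistaken choices. Zinc is our baseline, and occupancy does the adapting. A site full of manganese has 23 electrons where we claimed 28, so those vacancies could be imaginary.

When made in E. coli, such an enzyme can retain manganese at both sites despite EDTA and added zinc, anomalous peaks and all. With yeast, we can only suspect it. Before finishing refinement, record X-ray fluorescence from a back-soaked crystal, then collect at 0.98 and 1.305 Å, across the zinc edge. Peaks falling fivefold support zinc. Rising peaks, with emission at 5.90 keV, support manganese.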